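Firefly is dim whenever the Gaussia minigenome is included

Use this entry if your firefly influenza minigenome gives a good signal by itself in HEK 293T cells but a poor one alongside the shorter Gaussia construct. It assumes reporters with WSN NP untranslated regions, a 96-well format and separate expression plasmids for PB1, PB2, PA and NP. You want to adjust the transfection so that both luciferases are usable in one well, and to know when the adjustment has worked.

Most people first add NP plasmid, see no change in either signal, and switch to adding only polymerase. The normalised firefly/Gaussia ratio then moves towards balance, which looks like success. However, raw expression falls, and firefly suffers most. One possible reason is that the extra polymerase leaves too little NP to coat the longer template.

The remedy is to increase polymerase and NP together.

1. Return to a reference mix of 50 ng each of PB1, PB2, PA and NP, with 50 ng of each reporter used.
2. Prepare higher doses in which all four support plasmids rise by the same factor, such as 1.5-fold and twofold. Leave the reporter amounts fixed.
3. Add pUC18 to match every well to the largest total DNA amount, including wells with only one reporter.
4. For each dose, transfect four wells with firefly, four with Gaussia and four with both.
5. Read luciferase 24 hours later.
6. Calculate firefly/Gaussia for the wells with both reporters, and divide it by firefly/Gaussia from the single-reporter wells at that dose.
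7. Compare firefly alone, Gaussia alone, co-transfected firefly and co-transfected Gaussia with their values in the reference mix. Accept a higher ratio as a rescue only when co-transfected firefly has itself increased.

Expect more raw firefly and a ratio roughly ten times higher. Firefly will not necessarily regain its full single-reporter level.

If your cultures do not respond, compare the reference mix, extra polymerase, and extra polymerase plus NP side by side, at equal total DNA and with reporters alone and together. Changing the reporter doses can also relieve competition.

Adopt the mix with the highest raw firefly in co-transfected wells, even when a dimmer mix has a ratio closer to one.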